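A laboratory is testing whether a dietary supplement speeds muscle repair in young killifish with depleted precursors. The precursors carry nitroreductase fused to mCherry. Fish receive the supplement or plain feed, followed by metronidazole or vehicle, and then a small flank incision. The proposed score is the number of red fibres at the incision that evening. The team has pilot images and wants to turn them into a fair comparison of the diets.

A valid score must depend on fusion, so consider what else determines evening fluorescence. Metronidazole kills cells full of mCherry, and the incision damages fibres nearby. If released protein enters those fibres, they turn red with no precursor contribution. The score then depends on how much protein was freed and how many fibres were hurt. A supplement that altered either could appear to alter repair.

The two routes should differ in time. Uptake gives early colour that fades, whereas repair gives later colour that lasts. It follows that each fibre needs a record.

For both diets, image cut and uncut muscle in ablated and vehicle fish. Take matched 3D stacks after treatment but before cutting, that evening, and daily for about three days. Exclude and report fibres already red, and those briefly red only at ablated wounds. Compare diets using lasting label acquired within the repair window seen in vehicle fish.

Uptake is only inferred, and from larval zebrafish. Check in killifish that the early colour fades and requires both ablation and injury.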